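It is easy to read every PCR-positive tsetse fly as infected. Whole-fly extracts, however, include DNA from trypanosomes that were only swallowed, and testing more flies just makes the inflated figure more precise. Replication cannot separate what is established in a structure from what accompanies it.

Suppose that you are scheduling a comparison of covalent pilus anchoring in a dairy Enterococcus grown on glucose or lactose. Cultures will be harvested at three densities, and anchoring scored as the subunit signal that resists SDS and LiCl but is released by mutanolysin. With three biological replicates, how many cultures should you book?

This score also counts everything recovered together. The digest is the whole fly, and tightly held subunit is its meal. Eighteen wild-type harvests could overstate anchoring, or present a change in sticking as a change in bonding.

Even sortase-free cells can give this pattern, with nothing in the medium, so alone it means only tight wall association.

1. Book 36 cultures, one per harvest, half of them a sorting-motif mutant or a strain lacking all sortases.
2. Collect medium, and treat separate aliquots with buffer, 0.5% SDS, 1 M LiCl and mutanolysin.
3. Blot equal cell equivalents, and accept a shift into the mutant's medium or washes as support for anchoring.
4. If the strains match, schedule mass spectrometry of the linkage before calling anything covalent.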